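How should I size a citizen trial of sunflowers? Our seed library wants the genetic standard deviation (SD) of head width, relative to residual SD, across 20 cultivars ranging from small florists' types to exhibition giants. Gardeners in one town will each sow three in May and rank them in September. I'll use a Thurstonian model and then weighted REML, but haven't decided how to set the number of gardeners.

Best answer: Your data will say which is bigger and never by how much, although some of the differences are vast. A model can turn such verdicts into distances only when the underdog occasionally wins. Without those exceptions it can barely locate the leaders and stragglers, and weights based on precision push them out of the variance estimate.

A florists' sunflower will hardly ever beat a giant. A trial big enough to sort the cultivars could thus discount both kinds and make your collection seem less diverse than it is.

Set the numbers from the ratio of genetic to residual SD that you expect, because the two-stage estimate tends to fall short at around two or more when replicates are few. Under two, about 30 gardens per cultivar generally do, or 200 gardeners. Over two, which seems plausible for you, it may take more than 100 per cultivar, so provisionally think of 700 gardeners or more.

Those guides assume a normal trait in one environment, and your cultivars may fall into size classes. Simulate plausible head widths, including a wider spread than you expect, rank them in threes and run both stages at several trial sizes. Pick one with little bias and few failures. When the real data arrive, plot quasi-variances against means. A U shape is normal, but if its ends shoot up, keep those cultivars and add gardens before quoting an SD.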